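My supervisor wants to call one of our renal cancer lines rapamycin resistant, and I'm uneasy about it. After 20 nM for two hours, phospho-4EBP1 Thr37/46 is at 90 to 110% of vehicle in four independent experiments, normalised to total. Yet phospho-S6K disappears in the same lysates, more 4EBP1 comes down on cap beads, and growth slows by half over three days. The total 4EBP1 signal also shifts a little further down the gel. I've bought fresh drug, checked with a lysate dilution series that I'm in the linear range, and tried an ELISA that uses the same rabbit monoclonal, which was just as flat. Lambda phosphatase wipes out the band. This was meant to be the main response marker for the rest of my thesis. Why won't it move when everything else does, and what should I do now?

A flat blot doesn't make the line resistant. Common Thr37/46 monoclonals bind 4EBP1 phosphorylated at either or both sites, so a molecule that loses one phosphate still counts. Rapamycin can lower the double form while raising the single form, which could leave both your blot and ELISA flat.

That needs testing in your line, because these sites can also be truly insensitive. Rapamycin with FKBP12 only partly obstructs the mTORC1 active site. Weak substrates such as S6K Thr389 are lost, while efficient ones such as Thr37/46 often persist.

The later 4EBP1 sites, particularly Ser65, are often more sensitive, and losing them would explain both the downward shift and the increased cap binding. Together with the S6K loss and halved growth, that describes a responding line.

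Here is what I would do:

1. Compare vehicle, 20 nM rapamycin and 250 nM Torin 1 for two hours. Torin blocks the active site directly and should sharply reduce Thr37/46 under either explanation. If the signal survives while phospho-S6K and Akt Ser473 disappear, check antibody specificity by 4EBP1 knockdown before considering another kinase.
2. Probe your existing lysates for Ser65. A 15% or Phos-tag gel will also resolve the total 4EBP1 shift better. Quantify all the bands together for your ratios, as Thr37/46 signal redistributes among them.
3. To distinguish the explanations, ask a mass spectrometry facility to digest 100 to 200 µg of each lysate with trypsin, spike in heavy standards for both forms, and capture the peptides with your antibody. The forms differ by 80 Da, so quantify each against its standard and normalise to total 4EBP1. Double falling while single rises means the blot hid a response.
4. Make phospho-S6K Thr389 over total S6K your main thesis marker. Phospho-S6 Ser240/244 is a good alternative for scarce material or staining.
5. Run a three day growth curve from 0.01 to 100 nM alongside your other lines, since S6K inhibition shows that the drug reached its target but doesn't predict growth response. Count cells, including at day zero to correct for doubling time. A plateau at partial inhibition is normal for rapamycin.

You could offer your supervisor this wording: "Rapamycin inhibits S6K phosphorylation and slows proliferation in this line, while the pooled 4EBP1 Thr37/46 antibody signal is unchanged."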